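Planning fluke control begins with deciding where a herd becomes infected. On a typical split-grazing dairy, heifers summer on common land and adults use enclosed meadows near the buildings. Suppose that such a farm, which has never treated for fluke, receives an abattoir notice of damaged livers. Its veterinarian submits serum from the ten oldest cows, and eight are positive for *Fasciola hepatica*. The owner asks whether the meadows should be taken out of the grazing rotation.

Even a positive majority does not establish meadow transmission, since infection acquired on the common can apparently sustain antibodies for years without treatment. Before turnout, measure antibody levels in second-season heifers, first-lactation cows and old cows, and examine adult faeces. Suspect persistence when levels are moderate and fall with age and eggs are rare. Suspect reinfection when old cows retain high levels, with strong coproantigen and several passing eggs. Neither pattern is well validated. Confirm by retesting seronegative meadow grazers at housing, attributing new positives to the meadows only after excluding other exposure.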